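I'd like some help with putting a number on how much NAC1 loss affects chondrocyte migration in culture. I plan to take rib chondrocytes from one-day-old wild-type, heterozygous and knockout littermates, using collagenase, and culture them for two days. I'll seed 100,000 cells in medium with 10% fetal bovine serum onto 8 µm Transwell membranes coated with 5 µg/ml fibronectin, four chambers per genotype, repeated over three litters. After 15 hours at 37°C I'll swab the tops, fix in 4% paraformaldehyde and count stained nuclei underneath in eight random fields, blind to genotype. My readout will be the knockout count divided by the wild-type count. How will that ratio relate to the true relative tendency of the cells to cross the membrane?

The natural reading is that the ratio estimates relative crossing directly. You seed equal numbers, allow equal time and sample equal areas, so a ratio of 0.6 would mean that knockout cells cross about 60% as often as wild-type cells.

The main thing that could distort this is cell division, because the cells are in 10% serum and NAC1 loss might alter their growth. A nucleus underneath could belong to a migrant or to its daughter. However, 15 hours leaves little room for that. Taking a rough doubling time of 24 to 48 hours, wild-type numbers would rise about 1.25- to 1.5-fold, and probably less just after replating. Growth shared by both genotypes cancels. If knockout cells grew 20% more slowly, the ratio would fall by only about 4 to 8%, turning a true 0.60 into roughly 0.55 to 0.58. That is likely to be within your variation between litters, and it would take a severe growth defect to mimic a substantial migration defect.

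Random fields and blind counting should add scatter without favouring either genotype. Average the four chambers, calculate a ratio within each litter, and report the geometric mean with an interval based on the three litters, doing the same for heterozygotes.

The direct reading holds: your ratio should be a good approximation of the relative tendency to cross a fibronectin-coated membrane over 15 hours.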